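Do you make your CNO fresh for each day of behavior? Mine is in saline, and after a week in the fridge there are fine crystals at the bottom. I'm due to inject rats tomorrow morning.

Yes, I'd make it fresh tomorrow. The crystals are most likely CNO that precipitated in the cold, so discard that batch, since its concentration is now unreliable. Check which form you have:

- For freebase, dissolve it fully in DMSO, then slowly add room temperature saline while mixing. A typical solution is 1 mg/mL in 5% DMSO, injected at 1 mL/kg for 1 mg/kg.
- The dihydrochloride dissolves directly in saline. Use about 1.2 mg per mg of freebase equivalent.

If these rats have already had injections, keep the same vehicle if possible, using gentle warming to help dissolve the powder, and match it in your controls. Keep the day's solution at room temperature, away from light, and check for crystals before each injection. Frozen single-use DMSO aliquots will speed up future mornings.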